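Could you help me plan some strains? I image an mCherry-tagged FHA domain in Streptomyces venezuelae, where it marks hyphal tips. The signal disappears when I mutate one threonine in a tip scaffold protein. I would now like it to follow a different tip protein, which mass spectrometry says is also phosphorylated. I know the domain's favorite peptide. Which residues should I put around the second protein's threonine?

You can exchange positions −2 to +3, but treat that as a test and confirm that both proteins remain phosphorylated. In cells, even the favorite motif may fail to attract the sensor, and the scaffold may retain it through another surface.

Look for that surface first. Predict complexes with each entire phosphoprotein, and examine interfaces and aligned errors for scaffold-only contacts outside the motif. Overall confidence may not distinguish them. Then build three strains, with the contact altered on the scaffold, on the sensor, and on both. Measure tip enrichment, ruling out altered phosphorylation, lower sensor levels, and aggregates before interpreting any loss.

In parallel, try domains with different peptide preferences. Should they all track the scaffold, its phosphosite may simply be more plentiful or exposed, which motif editing is unlikely to overcome.

Finally, use your threonine mutant to screen domains or graft surface and motif together. Neither is a demonstrated solution. Believe a new tip signal only if it requires the kinase and the second protein's threonine, and recheck it with the scaffold site restored.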